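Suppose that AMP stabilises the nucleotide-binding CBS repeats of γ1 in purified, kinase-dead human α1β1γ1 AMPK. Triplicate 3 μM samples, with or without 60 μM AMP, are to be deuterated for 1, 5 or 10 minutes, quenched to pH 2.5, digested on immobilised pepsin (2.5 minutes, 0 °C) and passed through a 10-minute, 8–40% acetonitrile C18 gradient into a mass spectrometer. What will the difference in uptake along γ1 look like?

Peptide-level exchange works best on soluble proteins that unfold in acid, digest readily and hold their ligand during labelling, so it is worth checking AMPK on those points.

Digestion is my first concern, because any stretch of γ1 without identifiable peptides would be invisible. However, γ1 is a soluble subunit of about 330 residues, with no disulfide-locked core or heavy glycosylation and plenty of hydrophobic cleavage sites. The three subunits make a crowded but manageable digest for a ten-minute gradient. Some gaps are likely, but the nucleotide contacts are spread over four CBS repeats, so you would have to lose much of the subunit to miss the effect.

The other concern is whether the two samples differ enough in occupancy. Your twentyfold excess of AMP leaves over 50 μM free even with three sites filled. Provided that concentration holds in the D2O, it should nearly saturate the tighter exchangeable site and partly fill the weaker one. The most tightly held AMP, at site 4, may copurify and be present in both samples. That would reduce the local difference but leave the exchangeable sites free to respond. Inactivating the kinase on α1 should not prevent this binding.

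You should therefore see lower uptake with AMP in several clusters of γ1 peptides across the CBS repeats, especially those lining the exchangeable pockets. Plotted as AMP minus control, this will give negative dips separated by near-zero stretches, with a rough magnitude of a few tenths of a deuteron to two deuterons per responsive peptide. Very rigid segments and disordered ends should change little, and individual differences may grow or shrink between one and ten minutes. Back-exchange will trim their size without reversing their sign, and any uncovered stretches should be marked as unmeasured.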